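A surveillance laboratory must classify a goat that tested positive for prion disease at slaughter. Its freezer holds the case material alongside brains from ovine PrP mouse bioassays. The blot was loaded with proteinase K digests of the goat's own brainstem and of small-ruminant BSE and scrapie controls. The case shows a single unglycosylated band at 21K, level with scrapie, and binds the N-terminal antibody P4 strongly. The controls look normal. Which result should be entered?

The usual approach reads 21K as classical scrapie and 19K as possible BSE, and its flaw appears when the agent has passed through a new host. The reason follows from how the band forms.

Proteinase K trims the exposed end of misfolded PrP, so fragment size reflects the fold. A longer fragment runs at 21K and retains the P4 epitope, while a shorter one runs at 19K and largely loses it.

In a bioassay, the recipient builds that misfolded protein from its own PrP. Band size therefore depends on both agent and recipient, and BSE can yield 21K in some mice. Identification then needs individual blots plus transmission efficiencies, with BSE lower in ovine VRQ mice than in both ARQ and bovine PrP mice.

Here the digest came from the goat itself. No recipient stands between the case and the gel, so that source of variation drops out. Compare mobility and P4 binding with the controls as usual. Both match scrapie, so enter classical scrapie under the routine discriminatory procedure.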